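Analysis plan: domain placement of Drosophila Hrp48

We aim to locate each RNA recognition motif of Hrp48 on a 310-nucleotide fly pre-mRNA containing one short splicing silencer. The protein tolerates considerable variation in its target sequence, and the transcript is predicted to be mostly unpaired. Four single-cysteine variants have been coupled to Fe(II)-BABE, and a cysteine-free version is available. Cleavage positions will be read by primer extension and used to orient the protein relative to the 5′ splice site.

The main design choice is to probe in dilute nuclear extract, with conjugate in roughly tenfold excess over RNA. In buffer alone, Hrp48 could occupy and cut many weak sites, obscuring the silencer contacts. Extract proteins probably cover those sites, a benefit that can outweigh radical scavenging. Support for this is narrow and qualitative, so we will run matched reactions without extract.

**Reactions.** RNA will be heated briefly to 95°C and snap cooled. Each 33 µL reaction will contain 0.1 µM RNA, 20 mM HEPES-KOH (pH 7.4), 100 mM KCl, 2.5 mM MgCl₂ and 9% (v/v) splicing-competent fly nuclear extract. We will include 1 mM ATP and 20 mM creatine phosphate, although their necessity is unknown. Conjugate will start at 0.9 and 1.2 µM, since a dose that saturates bare RNA may be inadequate among competitors.

After 30–45 minutes at 30°C and 5–10 minutes of chilling, samples will receive fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%. Cleavage will proceed for 10 minutes on ice and be stopped with one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol. Recovered RNA will undergo primer extension.

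**Scoring.** Every condition will have a matching control containing mock-conjugated cysteine-free Hrp48. After normalizing lanes to invariant background bands, we will calculate R = conjugate band intensity / control band intensity. Cuts will be classed as strong when R is at least 2, and as weak when R is between 1.2 and 2. Weak cuts must recur in replicates. We will titrate the conjugate and adopt the condition with the highest reproducible R values.

**Validation.** Variants must retain splicing regulation, and cuts must vanish on mutation of the silencer or the probed domain's binding surface. We will not infer from cleavage strength that a contact is required for silencing.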